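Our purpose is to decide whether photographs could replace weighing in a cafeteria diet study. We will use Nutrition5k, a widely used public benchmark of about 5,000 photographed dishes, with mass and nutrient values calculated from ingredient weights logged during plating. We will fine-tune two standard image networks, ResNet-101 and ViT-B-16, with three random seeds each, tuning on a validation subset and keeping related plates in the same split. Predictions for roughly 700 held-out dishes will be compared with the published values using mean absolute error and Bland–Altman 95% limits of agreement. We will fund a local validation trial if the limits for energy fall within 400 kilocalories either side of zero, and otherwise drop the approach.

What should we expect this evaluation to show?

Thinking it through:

Limits of 400 kilocalories either side of zero require an error standard deviation below about 204, assuming little bias. Nutrition5k dishes average roughly 250 kilocalories, so even allowing for hidden oil and uncertain portion depth, a mean absolute error of 70 to 100 is plausible. That suggests a standard deviation near 120 and limits around 240 either side. Errors will grow with portion size, but probably not enough to use up that margin. Leakage between related plates could flatter the result, but our grouped split handles it.

That calculation treats the published values as correct, whereas Bland–Altman limits count mistakes in either measurement. These values come from weights logged during plating, and the dataset contains some physically implausible entries. A wrongly logged weight passes straight into the energy total, so an ordinary plate can carry a label of thousands of kilocalories.

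Could so few records matter among 700? One label wrong by 5,000 kilocalories adds only about seven to the mean absolute error. However, it adds 5,000 squared divided by 700, or about 36,000, to the variance. Our standard deviation would rise from 120 to roughly 224, widening the limits to about 440. A single record could therefore end the project. Both networks and all three seeds would agree on the failure, because they share the same test labels.

We should expect performance on correctly labelled dishes to meet the threshold, with a real risk that the raw evaluation shows a respectable mean absolute error alongside failing limits. We are fairly confident of the first part, while the second depends on which records land in our split. Before training, we should screen all labels against their ingredient weights and photographs, using fixed plausibility rules that take no account of prediction errors. We should then report the limits with and without the demonstrably faulty records, and let the screened result decide whether to fund the local trial.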